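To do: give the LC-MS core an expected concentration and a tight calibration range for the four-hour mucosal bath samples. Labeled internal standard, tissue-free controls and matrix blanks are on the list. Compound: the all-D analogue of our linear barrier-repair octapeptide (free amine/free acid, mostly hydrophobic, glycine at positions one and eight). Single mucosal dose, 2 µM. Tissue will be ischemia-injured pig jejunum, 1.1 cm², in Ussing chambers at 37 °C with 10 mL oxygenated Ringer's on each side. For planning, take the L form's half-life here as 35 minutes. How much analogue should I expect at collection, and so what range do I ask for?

A 2 µM dose in 10 mL supplies 20 nmol. Four hours is about 6.9 half-lives for the L form, leaving just under 1%, or roughly 17 nM. A completely stable analogue that stayed in solution would remain near 2 µM, so the prediction depends on how much protection inversion provides.

D residues generally resist mammalian peptidases, but glycine is achiral. Positions one and eight are therefore unchanged, and the analogue still presents a natural free amino terminus and a natural free carboxyl terminus. The jejunum, besides being the barrier under study, is a surface rich in exopeptidases that recognize those ends, and ischemic injury can release further enzymes into the bath. Neighboring D residues should slow cleavage, perhaps greatly, but complete protection cannot be assumed. Removal of just one glycine would make the parent disappear from its LC-MS channel.

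The chamber walls and gas bubbles offer surfaces on which a hydrophobic peptide can collect. The tissue-free controls will reveal that loss, but they contain neither enzymes nor the mucus and shed cells that could also bind the peptide. The labeled standard corrects for processing losses and ion suppression after it is added, and cannot restore material lost during incubation. Passage across the tissue should be minor, since even a permeability of 0.00001 cm/s over 1.1 cm² clears only about 0.16 mL in four hours.

The unresolved quantity is thus the rate of tissue-dependent loss. A half-life ten times that of the L form would leave about 1.2 µM, a threefold extension about 0.4 µM, and a twofold extension about 0.19 µM. Each would be a real improvement in stability, yet each could fall below a tight curve centered on the dose.

Tell the core that about 2 µM is the ceiling, that a result near it is plausible, and that substantially lower values cannot be excluded. Request calibration from 10 nM to 2.5 µM for the first run, which covers everything from L-like degradation to full survival.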